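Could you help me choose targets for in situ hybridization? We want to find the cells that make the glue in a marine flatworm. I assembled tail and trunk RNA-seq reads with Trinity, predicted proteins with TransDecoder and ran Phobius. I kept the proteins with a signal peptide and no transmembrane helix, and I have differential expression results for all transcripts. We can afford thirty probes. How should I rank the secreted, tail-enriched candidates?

Rebuild the secreted list before ranking it, by trimming proteins with an early helix to the methionine just before that helix and running Phobius again.

TransDecoder can begin a protein upstream of its true start codon. The extra residues push a real signal peptide inward, where Phobius may call it a transmembrane helix. Your filter would then have removed a glue protein however strongly the tail expresses it, and no ranking could bring it back.

1. Return to the Phobius results for all ORFs. Include the 5′-partial ones, which may contain a whole protein, and remember that "complete" ones can also start too early.
2. Select proteins with no signal peptide and a helix beginning within about 70 residues of the N-terminus.
3. Search upstream from the helix for the closest methionine, so that the hydrophobic core stays intact. Delete everything before that methionine and record the edit. If there is none, mark the protein unresolved.
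4. Rerun Phobius, and accept the new start only if a signal peptide appears.
5. Add these proteins, flagged as rescued, to the original positives. Only then remove proteins with remaining helices.
6. Rank the merged list by tail enrichment, favoring transcripts abundant enough to detect, and choose one probe per gene.

The 70-residue window is an untested starting point. Plot the fraction rescued against original helix position, and extend the window if rescues are still common at its edge.

Trimming can also make a true membrane anchor look like a signal peptide. Before spending a probe on a rescued candidate, confirm its cleavage site with a second predictor. Where homologs exist, check that they begin near the new start and that the deleted segment is not conserved. Glue proteins whose signal peptides were never assembled will still be missing, so inspect any strongly tail-enriched fragments separately.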